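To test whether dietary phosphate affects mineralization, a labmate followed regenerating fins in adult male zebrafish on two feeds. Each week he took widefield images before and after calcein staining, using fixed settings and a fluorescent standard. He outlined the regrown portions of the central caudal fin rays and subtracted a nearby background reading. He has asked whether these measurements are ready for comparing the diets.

Calcein measurements in adults can mislead where breeding tubercles overlie the bone, as on the lower jaw and the male pectoral fins. Their dead caps take up dye, are shed, and leave sites that restain one to two weeks later, imitating a change in mineral. Although his fish are adult males, he measured the central rays of the tail, which lie outside those tubercle fields. There is nothing of that kind to mask, and his ordinary outlines are suitable.

He should confirm that the fins lay flat, that no pixels were saturated, and that he used the same rays and landmarks throughout. For each image, he should calculate F = (mean ray − mean background) / mean standard. Subtracting that week's prestaining F from its poststaining F then estimates new uptake while allowing for dye left from earlier baths.

He can average the rays within each fish and compare diets at matching times after amputation, accounting for repeated measurements and shared tanks. A difference can be interpreted as a difference in calcein uptake by the regenerating bone.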